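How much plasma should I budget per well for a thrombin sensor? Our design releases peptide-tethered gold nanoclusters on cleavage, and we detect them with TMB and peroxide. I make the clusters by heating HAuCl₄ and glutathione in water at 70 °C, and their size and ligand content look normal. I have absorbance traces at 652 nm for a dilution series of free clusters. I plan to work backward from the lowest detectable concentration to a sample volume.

A volume calculated from those traces would probably overstate how much plasma you need, because it assumes an unnecessarily slow catalyst. Your synthesis mixture sits near pH 2. Clusters grown near pH 10 oxidize TMB around thirty times faster, despite having much the same size and ligand content. Remake them before you budget.

1. Put 2.00 mL of fresh 20 mM HAuCl₄ into 14.72 mL of water, then rapidly add 3.00 mL of 20 mM reduced glutathione.
2. While the flask is still unheated, add 280 µL of 1 M NaOH. Measure the pH and bring it to about 10. This is the change that counts. Also prepare a small control with water replacing the base.
3. Keep both at 70 °C and 500 rpm for 24 hours. Leave out borohydride and ethanol, which lower the product's activity.
4. Reserve some of each for testing. To the crude sensor portion, add your cysteine-terminated peptide at about 0.5 mM and continue at 70 °C for 12 hours.
5. Wash each portion into PBS three times on 10 kDa centrifugal filters at 5,000 × g for 15 minutes, then pass it through a 0.22 µm filter.
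6. Test the reserved portions at equal gold in TMB with 1 M peroxide at about pH 3. The readout needs acid even though growth needs base. Subtract the cluster-free blank's slope from each initial linear slope at 652 nm, diluting anything that curves early.

Do run that control, as the supporting evidence is narrow and pH 10 may not be the optimum. If the rates are close, recheck the growth pH and try several NaOH doses.

Finally, calibrate the assembled sensor with thrombin in your sample matrix and calculate the volume from that. Don't just divide your old estimate by thirty, because a complete sensor is likely to gain only severalfold in signal.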